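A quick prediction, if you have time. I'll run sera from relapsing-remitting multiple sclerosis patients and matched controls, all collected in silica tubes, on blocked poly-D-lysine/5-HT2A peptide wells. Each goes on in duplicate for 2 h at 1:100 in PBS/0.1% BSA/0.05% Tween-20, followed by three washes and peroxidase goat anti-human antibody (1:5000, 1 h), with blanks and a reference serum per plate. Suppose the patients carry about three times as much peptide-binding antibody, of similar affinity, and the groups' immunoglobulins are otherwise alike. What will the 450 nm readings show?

The colour depends on how much human antibody remains in each well after washing. With similar affinity and the same dilution, three times as much peptide-binding antibody should give roughly three times as much specifically bound antibody, provided the peptide sites aren't approaching saturation.

Could other serum components, such as albumin, lipids, complement or residual clot activator, distort the comparison? They would have to alter binding or generate colour substantially, and do so differently in the two groups. Here they are diluted a hundredfold into buffer containing BSA and detergent, applied to blocked wells, and largely washed away before a conjugate that recognises human immunoglobulin is added. Both groups were also collected in the same type of tube. Such components may add a little scatter, but they are very unlikely to create or erase a threefold difference.

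Some immunoglobulin will stick nonspecifically to the coating. Because the groups' immunoglobulins are otherwise alike, this adds a similar baseline to both, which reduces the ratio of the readings while preserving the direction of the difference. Your reference serum will help keep the plates comparable.

The patient wells should therefore read clearly higher at 450 nm on average. Expect about three times the controls' peptide-specific signal within the linear range, and a somewhat smaller ratio in the measured absorbances because of the shared baseline or any flattening among the strongest sera.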